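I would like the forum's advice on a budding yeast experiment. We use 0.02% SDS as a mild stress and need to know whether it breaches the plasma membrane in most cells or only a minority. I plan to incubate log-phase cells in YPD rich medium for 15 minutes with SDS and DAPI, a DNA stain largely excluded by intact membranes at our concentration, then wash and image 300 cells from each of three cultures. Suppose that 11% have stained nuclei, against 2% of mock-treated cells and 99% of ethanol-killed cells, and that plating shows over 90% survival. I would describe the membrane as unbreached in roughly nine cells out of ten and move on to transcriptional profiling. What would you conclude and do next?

Let's think about what a dark nucleus means. Dye exclusion separates live from dead cells well because a dead cell stays open for the whole incubation. Your ethanol control shows that DAPI detects that condition. But you are asking whether a living cell was ever breached, and a hole lasting seconds might admit too little dye to see.

Could SDS or the medium simply be interfering with staining? The rise from 2% to 11% argues against wholesale failure. Could damaged cells be lysing and vanishing in the wash? With survival above 90%, that cannot hide a majority. Nor could counting error across 900 cells.

Brief openings are harder to dismiss. Having DAPI present throughout helps, but uptake still depends on how long the membrane stays open. I know as background biology that yeast repair membrane wounds, and that calcium entry is a widespread trigger for rapid resealing. Your cells are growing in YPD, with energy and some calcium available. If nearly all were punctured and promptly resealed, you could get exactly these numbers, with the 11% mostly representing failed repair. High survival fits that account just as well as yours.

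The two accounts separate when resealing is hindered. If SDS leaves most membranes alone, removing calcium should change little. If repair is concealing widespread wounds, staining should jump. Chelation could itself weaken the cell envelope, so a jump would be strong evidence short of proof, while no change would still leave room for calcium-independent repair.

For now, I would conclude only that about nine cells in ten exclude detectable DAPI. I think hidden wounding is a substantial risk, and it would change whether you read the expression profile as a response to membrane injury across the population.

Before profiling, repeat the same fifteen-minute assay with and without pH-adjusted EGTA to chelate calcium, including an EGTA-only culture. If most nuclei stain with the combination while either treatment alone stays low, drop “unbreached” and proceed on the working interpretation that most cells are wounded and reseal.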